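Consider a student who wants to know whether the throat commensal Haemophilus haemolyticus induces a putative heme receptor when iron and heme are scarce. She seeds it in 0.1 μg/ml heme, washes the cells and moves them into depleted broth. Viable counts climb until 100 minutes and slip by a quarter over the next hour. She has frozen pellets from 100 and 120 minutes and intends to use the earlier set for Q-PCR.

Curves like this probably arise because cells keep dividing on stored heme, which runs short before plating reveals any trouble. In heme-starved H. influenzae, RNA can already be too erratic for Q-PCR when counts peak, even if the later loss is modest. The student's decline therefore puts both sets of pellets in doubt.

The remedy lies in the seed culture. She should compare several heme levels, including 0.1 and 2 μg/ml, then wash and starve the cells as before. She should count them every 30 minutes to 180 minutes and compare total RNA and target transcript yields among independent cultures at both harvests. The right seed level is the lowest that sustains viability, gives reproducible RNA, and lets known iron-responsive genes rise on depletion and fall on repletion. Only then should she calculate induction as 2^(−ΔΔCt), where ΔCt is target minus stable reference Ct, and ΔΔCt is depleted minus replete ΔCt.

About 2 μg/ml suits sensitive H. influenzae strains. For this relative it is only a starting guess, which her checks will test.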